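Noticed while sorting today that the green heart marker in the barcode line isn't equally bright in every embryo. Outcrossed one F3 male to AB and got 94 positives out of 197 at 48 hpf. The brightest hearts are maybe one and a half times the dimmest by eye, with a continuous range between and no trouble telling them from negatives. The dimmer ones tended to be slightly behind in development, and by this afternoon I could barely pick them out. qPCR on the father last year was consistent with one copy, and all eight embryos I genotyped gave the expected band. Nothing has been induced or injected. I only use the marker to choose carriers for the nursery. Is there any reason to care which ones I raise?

No, raise any healthy, clearly positive embryos. What you describe is normal variation for a heart marker.

Your 94 out of 197 is 48%, just what a single insertion should give in an outcross, and it agrees with the father's qPCR and your genotyping. A continuous spread of about one and a half times is small, and can come from stage, orientation and pigment alone. The heart is still growing and accumulating fluorescent protein at 48 hpf, so slightly younger embryos should look dimmer. I take your afternoon observation to mean that they had become hard to distinguish from their brighter siblings, which is just what you'd expect as they caught up.

There is also nothing to gain by choosing the brightest. The marker tells you that the embryo carries the construct, and such a small difference says nothing useful about how well its barcode will record.

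I'd pick on the usual grounds of a straight body, no edema and an inflated swim bladder by 5 dpf. Raise as many as you normally would, with enough spare to get both sexes, and note the father and the 94 out of 197 in the stock record as a baseline for the next generation. If you want sorting to be a little easier next time, do it once the whole clutch has passed 48 hpf, so that the slower embryos have had time to brighten. These can go to the nursery as planned.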